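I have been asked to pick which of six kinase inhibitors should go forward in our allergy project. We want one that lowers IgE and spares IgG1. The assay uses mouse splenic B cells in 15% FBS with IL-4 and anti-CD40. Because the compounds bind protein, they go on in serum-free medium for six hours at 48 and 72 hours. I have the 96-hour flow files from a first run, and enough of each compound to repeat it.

My ranking depends on what the vehicle wells represent. Removing FBS removes glucocorticoids that support IgE switching, and these two pulses are enough to lower it. IgG1 hardly responds, so it cannot reassure me. The existing files could underrate a compound that blocks the steroid's contribution. I need a repeat with steroid restored during the pulses.

1. I will start with 10 ng/mL IL-4 and 1 µg/mL anti-CD40, halve both at 48 hours, and keep 2-mercaptoethanol throughout.

2. I will divide each mouse's cells among continuous serum, unsupplemented pulses, and pulses with corticosterone doses around 100 ng/mL (290 nM). Washes and solvent will match, and every pulse will end with a wash and a return to serum. B-27 would also work, but its albumin might bind my compounds.

3. At 96 hours, I will strip receptor-bound IgE with 0.1% trypsin for one minute, quench with cold serum, fix, and stain intracellularly for both isotypes.

4. Using IgE-positive percentages, I will calculate recovery as (supplemented − unsupplemented) / (continuous serum − unsupplemented). I want the dose nearest one, since extra steroid can push IgE above baseline.

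5. I will check my explanation by pulsing nontoxic mifepristone, a receptor antagonist, in complete medium. IgE should drop while IgG1 holds. Dexamethasone should selectively raise epsilon germline transcripts.

6. I will then rerun the inhibitors and vehicle, all with the chosen corticosterone dose, and rank compounds by IgE reduction with IgG1 preserved.

7. I will include steroid-free wells too. If a compound's effect shrinks there, it may be blocking the steroid's contribution, as IκB kinase inhibition does.

My recommendation will cover mouse cultures only. Human cells need their own test, and baseline IgE in mice persists without the B cell glucocorticoid receptor.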